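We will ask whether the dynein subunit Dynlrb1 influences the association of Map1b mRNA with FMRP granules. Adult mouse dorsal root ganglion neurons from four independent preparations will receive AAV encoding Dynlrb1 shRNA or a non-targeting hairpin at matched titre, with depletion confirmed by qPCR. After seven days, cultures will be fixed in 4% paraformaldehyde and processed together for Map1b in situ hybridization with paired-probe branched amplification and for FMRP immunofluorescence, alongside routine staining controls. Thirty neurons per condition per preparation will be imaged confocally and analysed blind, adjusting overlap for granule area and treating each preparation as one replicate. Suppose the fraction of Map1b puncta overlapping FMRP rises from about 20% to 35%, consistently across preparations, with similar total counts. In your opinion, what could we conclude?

You could conclude that Dynlrb1 knockdown increases the share of Map1b mRNA located at FMRP granules in these neurons, by about 15 percentage points or 1.75-fold. This supports a role for Dynlrb1 in limiting that association.

The main alternative is that impairing dynein enlarges or crowds FMRP granules, so that more puncta overlap them by chance at confocal resolution. Your adjustment for granule area addresses this, and a rise that persists after it is not explained by greater coverage. Similar total counts also argue against a change in transcript abundance or detection efficiency. Matched virus, joint processing and blind analysis make a handling difference unlikely, and consistency across four independent preparations is the right level of replication.

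The result should be described as increased spatial association, leaving open whether it reflects direct binding, stalled transport or translational repression. Report the four paired differences with their mean and confidence interval. A second hairpin or a rescue would be the usual confirmation of specificity as you move on to mechanism.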